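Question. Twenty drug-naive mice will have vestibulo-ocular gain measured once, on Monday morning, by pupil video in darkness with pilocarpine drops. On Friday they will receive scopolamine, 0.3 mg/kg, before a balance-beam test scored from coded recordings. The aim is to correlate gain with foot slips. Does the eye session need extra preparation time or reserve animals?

Model answer. Scorer bias is the familiar concern, but coding the recordings deals with it. The design also contains an agonist used for measurement and an antagonist of the same receptor. Such a pair causes trouble when both are present together, because the blocker denies the agonist its target. Mice tracked under scopolamine thus stay dilated despite pilocarpine, and need brimonidine/timolol to quieten the dilator.

Here no antagonist is in the animal during tracking, since the first dose comes four days afterwards. The sphincter's muscarinic receptors are free, and the beam test needs no pupil image. Schedule an ordinary session with pilocarpine alone, allow the usual time for constriction, and keep only the customary number of reserves.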